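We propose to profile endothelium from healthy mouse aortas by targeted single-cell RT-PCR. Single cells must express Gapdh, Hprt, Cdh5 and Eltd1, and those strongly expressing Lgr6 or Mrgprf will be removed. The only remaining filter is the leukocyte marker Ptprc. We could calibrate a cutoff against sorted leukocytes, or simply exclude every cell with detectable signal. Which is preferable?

Review. Failed reactions might masquerade as marker-negative cells, but the housekeeping requirement deals with that.

Excluding on mere detection is hazardous wherever legitimate cells routinely show a trace of the marker. Myh11 is the local example. It can appear weakly in all aortic endothelial cells, so it needs comparison with real smooth muscle and support from independent genes of both lineages.

Here, though, the detection rule applies only to Ptprc, which has no such widespread background in these preparations. There is thus no large, faintly positive endothelial class for a calibrated cutoff to rescue. Take the second option, exclude every Ptprc-positive cell, and spend the capture sites on endothelium.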